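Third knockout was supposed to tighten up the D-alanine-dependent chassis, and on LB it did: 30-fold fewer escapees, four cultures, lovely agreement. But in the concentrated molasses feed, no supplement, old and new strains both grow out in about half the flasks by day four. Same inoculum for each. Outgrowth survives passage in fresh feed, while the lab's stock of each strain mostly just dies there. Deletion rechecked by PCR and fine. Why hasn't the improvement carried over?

Most likely the feed selects a different escape route, one your third knockout doesn't touch and LB doesn't reveal. Outgrowth that survives passage while the stock dies suggests a heritable change, and half the flasks turning positive suggests a rare event, about 0.7 per flask in both strains.

I'd consider three causes, in this order:

1. The concentrated sugar protects mutants with weak or absent walls that would lyse on LB. Your 30-fold gain may apply only to escapees sturdy enough for LB, and all four replicates would share that bias. A more dilute feed should help if the process allows it.
2. Mutants are scavenging D-alanine from the feed. Molasses can contain D-amino acids from processing and microbial activity, perhaps too little for the parent but enough after a mutation that improves uptake or reduces breakdown. Removing another synthesis route wouldn't stop that. Try a different lot or feedstock, or delete the transporter responsible, checking that supplemented growth still works.
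3. Something else is growing. Molasses carries spores and osmotolerant yeasts, and a positive deletion PCR doesn't exclude a mixed culture. Run uninoculated flasks and identify purified colonies, then tighten sterilisation if needed.

To separate the first two, take isolates from several independent flasks, wash them, and test them alongside both stocks in feed, unsupplemented defined medium, and defined medium with sucrose matching the feed's osmolality. Include D-alanine controls and a dilution series, roughly 1 to 500 µM. Scavengers will grow at lower concentrations than their parent but fail at zero. Osmotically rescued mutants will grow with sucrose alone and often look swollen or round under phase contrast. If only feed supports growth, pretreat some with D-amino acid oxidase plus catalase, diluting the control equally, and see whether growth disappears.

Also recount both strains' escapees on LB and on protective agar (brain-heart infusion with 100 g/L sucrose and 5 mM magnesium sulfate), with supplemented viable counts on each. Count until numbers plateau, and base containment claims on the higher frequency. Purify and wash isolates in protective medium too, or you may lose the fragile ones.

Freeze the outgrowths now and sequence a few from each strain against their parents, since shared hits should identify the route. If it can't be closed easily, add an independent safeguard unrelated to the wall, such as thymidine dependence. Benchmark future versions in feed, using 20 or more small cultures per strain.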